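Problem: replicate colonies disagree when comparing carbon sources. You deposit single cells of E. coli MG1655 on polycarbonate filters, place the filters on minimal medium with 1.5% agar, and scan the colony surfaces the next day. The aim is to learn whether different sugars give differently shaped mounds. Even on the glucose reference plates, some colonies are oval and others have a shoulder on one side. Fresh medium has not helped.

Likely cause: the cells are moving on the filter. Hard agar stops swimming through the gel, but these cells sit above it, possibly in a thin film of liquid. Their movement distorts each colony differently, so averaging blurs the shape you want.

Remedy: switch to a strain that cannot make flagella.

1. Delete the flagellin gene, *fliC*. This is the step that matters most. Use the ΔfliC strain for every sugar and as the parent of any later construct. Keep *flu*, *fimA* and the matrix genes, whose removal is unnecessary and could change shape.
2. Add a constitutive fluorescent marker to the chromosome.
3. After five hours in LB, dilute about 1:5,000 into M9 with 0.5% glucose for the reference condition. Shake for 16–22 hours at 37°C, diluting again as needed to stay under OD600 0.6.
4. Filter an aliquot onto a sterile membrane, at a dilution that gives isolated single cells under the microscope.
5. Transfer it at once, cell side up, to M9 glucose with 1.5% agar and incubate at 37°C. Pour every dish alike, for example 8 mL per 35 mm dish.
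6. Image the original and deleted strains at 24 hours. Average radially only once outlines are circular and heights agree in all directions, then overlay independent replicates.
7. Repeat for each sugar, comparing height, diameter and local slope at closely matched ages. Trace the outer surface, since oxygen-dependent fluorescent proteins stay dark in an anoxic core.

Support for this remedy is qualitative and limited to K-12 on PVDF over M9 glucose, so step 6 is essential for polycarbonate and for each new medium. Whether drying the filters would be enough is unknown. Do not use the deletion if your question concerns motility or native architecture that depends on flagella.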